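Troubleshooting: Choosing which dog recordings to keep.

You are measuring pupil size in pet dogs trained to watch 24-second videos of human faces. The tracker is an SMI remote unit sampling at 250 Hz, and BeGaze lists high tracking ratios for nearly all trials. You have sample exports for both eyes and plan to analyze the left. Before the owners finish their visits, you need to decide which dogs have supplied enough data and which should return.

Base the decision on left-eye coverage and blink durations taken directly from the raw export. SMI's ratio does not treat blink-labeled time as missing, and its detector apparently accepts blinks of any length. If the tracker loses a dog's eye for eight seconds and calls that a blink, a third of the trial disappears while the ratio stays high.

Before filling or smoothing gaps, tally the samples that have a positive diameter and lack a blink label. Divide by 250 to get measured seconds, and by 6,000 to get coverage. Next, find the longest blink in each trial and provisionally reject trials where it exceeds 5,000 ms. Watch for low coverage from repeated shorter gaps too. Check any baseline more strictly, discard 100 ms before and after blinks, and recount. Rebook dogs that have too little usable time for your analysis.

The evidence is limited and comes from human recordings, so adjust the limits to your dogs. Plot coverage against the ratio, and where they diverge, overlay blink labels on both eyes' traces. Prolonged or one-sided gaps suggest tracking loss.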